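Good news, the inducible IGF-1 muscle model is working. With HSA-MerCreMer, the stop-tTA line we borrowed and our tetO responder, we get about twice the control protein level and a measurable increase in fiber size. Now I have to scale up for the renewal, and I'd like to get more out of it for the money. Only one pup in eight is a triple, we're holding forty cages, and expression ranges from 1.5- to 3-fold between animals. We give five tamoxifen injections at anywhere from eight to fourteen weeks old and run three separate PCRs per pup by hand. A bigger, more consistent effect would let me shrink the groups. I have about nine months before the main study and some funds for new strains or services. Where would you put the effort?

I'd put most of the effort into breeding and consistent induction, since nine months is tight for validating new strains. Keep your working stop-tTA line. One with a stronger promoter could give less expression or even none, and you'd only know by testing the complete cross.

1. Breed toward homozygous stop-tTA and responder stock, if healthy. Crossing double homozygotes to hemizygous Cre mice gives half triples and half Cre-negative controls. Even fixing one allele doubles your yield.

2. Induce at eight to nine weeks, dosing by weight (typically 75 mg/kg daily for five days), with a fixed harvest interval and muscle. Give controls tamoxifen too, and balance sexes.

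3. Outsource genotyping, including zygosity, and retire surplus cages.

4. Pilot six to eight triples, measuring excision, IGF-1 and fiber size. If low expressers show incomplete excision, extend dosing. Otherwise, check for differences by parent or sex.

Power the study on fiber size per mouse. Cutting its standard deviation by 30% roughly halves group size.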